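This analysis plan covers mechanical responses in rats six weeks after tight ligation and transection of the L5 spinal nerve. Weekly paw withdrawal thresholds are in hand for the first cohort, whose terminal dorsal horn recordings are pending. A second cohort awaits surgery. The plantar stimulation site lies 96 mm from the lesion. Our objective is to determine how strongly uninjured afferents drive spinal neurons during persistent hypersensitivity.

Paw-evoked responses arise from whichever axons connect skin and cord on the recording day. Cut L5 axons can grow around the ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four. Calling all six-week input spared could therefore overstate that contribution. Regrowth may vary with surgical technique, so we will check our own preparation.

1. We will estimate earliest arrival as distance divided by 4 mm/day, giving 24 days, while allowing that tracers can show connection by three weeks.

2. We will inspect the ligature's ventral side under a dissecting microscope for a strand that starts translucent and later whitens. An intact knot will not count as disconnection.

3. In the second cohort, we will inject DiI into the paw just after transection and seek labeled L5 ganglion neurons at six weeks.

4. The decisive step will be to record dorsal horn responses, free the stump, cut it and all regrowth at the original injury, and immediately record again. Re-cutting can remove nearly all spontaneous L5 firing and may alter spinal excitability, so the difference will not be treated as purely regenerated input.

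5. We will record from centrally cut L5 dorsal root filaments, 30–50 µm thick, sampling most of the root while stimulating the sciatic nerve and probing the skin. Because this is destructive, it will come last to confirm disconnection, while separate rats without re-cutting will establish whether regrowth conducts. We will not rely on conduction velocity to classify regenerating fibers, whose myelination is changing.

6. Behavioral testing will use one consistent site in L4 territory, recognizing that dermatomes overlap. From about three weeks, we will report that either population may carry the signal. Thresholds cannot separate them, and finding regrowth does not show that it drives withdrawal.

Only recordings with verified L5 disconnection will be attributed solely to spared afferents.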